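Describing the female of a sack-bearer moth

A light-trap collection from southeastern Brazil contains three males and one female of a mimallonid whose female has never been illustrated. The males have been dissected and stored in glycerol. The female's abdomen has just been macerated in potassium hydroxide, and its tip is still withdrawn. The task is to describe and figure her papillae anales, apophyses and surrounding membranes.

Most workers would brush the abdomen clean, extend it and then take pictures. However, pouches beside the papillae anales may hold loose setae, apparently from the male, and extension alone can expel most of them. **Photograph the terminalia while they are still retracted, before any brushing or flushing.**

First photograph any deciduous setae at the males' valve bases or in their glycerol. With separate tools, move the female into clean water. Take focus-stacked dorsal and ventral views of publishable quality, removing only obstructing scales, and note each pouch's fullness.

Next, stroke the segments slowly rearward under the microscope, saving anything released in one labeled microvial per side. Repeat both views and compare them for losses. Compare the saved setae with the males' and her own in length, thickness and shape, and check the pouches for sockets, which would suggest local growth. Only then clean, stain lightly and make the final figures, publishing both states if they differ.

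How often such loss occurs is unknown. Matching setae suggest transfer during mating but do not prove conspecificity.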